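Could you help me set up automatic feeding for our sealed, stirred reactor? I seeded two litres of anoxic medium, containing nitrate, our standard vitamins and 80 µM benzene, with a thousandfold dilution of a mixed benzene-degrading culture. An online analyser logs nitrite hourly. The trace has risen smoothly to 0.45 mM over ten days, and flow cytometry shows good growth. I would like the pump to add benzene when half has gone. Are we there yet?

Leave the pump off, because probably almost all the benzene remains. Dividing your signal by 10–15 suggests 30–45 µM used, but after such a dilution, organisms that cannot attack benzene can produce that much nitrite first. They seem to live on additives such as vitamins, although that explanation rests on timing.

1. Run a headspace sample on the gas chromatograph now, repeat regularly, and feed only on measured benzene loss.
2. Start replicate side bottles with complete medium, and others omitting benzene, vitamins or inoculum. A similar nitrite rise without benzene implicates other donors.
3. Add nitrate measurements. Watch for nitrite to slow and stop matching nitrate loss one-for-one, then check whether benzene has begun falling. No fixed nitrite concentration marks this point.
4. Check the balance. Assuming denitrification, accepted electrons equal 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). The excess over benzene-free bottles should approach 30 per benzene lost, less biomass.

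Do not program a background-subtracted conversion either. Nitrite yield during degradation can be severalfold below theory, so you would then underfeed.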